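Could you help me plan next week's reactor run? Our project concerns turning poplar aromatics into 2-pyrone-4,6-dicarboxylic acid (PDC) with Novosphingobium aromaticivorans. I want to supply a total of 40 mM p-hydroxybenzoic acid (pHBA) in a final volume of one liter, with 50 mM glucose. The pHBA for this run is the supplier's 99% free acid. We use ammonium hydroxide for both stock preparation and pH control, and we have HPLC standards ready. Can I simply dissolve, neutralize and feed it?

Weigh out 5.52 g of pHBA and neutralize it directly, as you propose. Those 40 mmol should take about 40 mmol of ammonium hydroxide.

Extra purification becomes worthwhile when the substrate is an oil extracted from alkaline biomass liquor at pH 2. Accompanying acids can then raise the base demand to several equivalents per pHBA and make the feed inhibitory. Your bottle contains essentially one acid, so further extraction would only cost time and material.

1. Suspend the powder in water and add the ammonium hydroxide gradually, stirring until it dissolves near pH 7. Bring the stock to 200 mL, which gives 200 mM, and filter-sterilize it. Keep ammonia as your base, since sodium inhibits this organism more.
2. Establish the culture in your usual medium with the planned glucose, leaving room for the stock within the final liter.
3. Add the stock in four 50 mL portions. Each raises pHBA by roughly 10 to 12 mM. Confirm by HPLC that most of a portion has gone before adding the next, so that the reactor stays below 20 mM. Large single doses can convert incompletely even when the substrate is pure.
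4. Log the base used for pH control. A tentative allowance of 0.6 ammonium per pHBA puts the combined contribution at 40 + 24 = 64 mM, below the roughly 100 mM where conversion starts to decline. Replace that allowance with your own measurement, and count any ammonium in the medium.
5. Follow pHBA, protocatechuate and PDC throughout. If either of the first two keeps accumulating, the cells are under stress and the next addition should wait.
6. Calculate yield as moles of PDC formed divided by moles of pHBA supplied, correcting for samples and volume changes. You are looking for a value close to one.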